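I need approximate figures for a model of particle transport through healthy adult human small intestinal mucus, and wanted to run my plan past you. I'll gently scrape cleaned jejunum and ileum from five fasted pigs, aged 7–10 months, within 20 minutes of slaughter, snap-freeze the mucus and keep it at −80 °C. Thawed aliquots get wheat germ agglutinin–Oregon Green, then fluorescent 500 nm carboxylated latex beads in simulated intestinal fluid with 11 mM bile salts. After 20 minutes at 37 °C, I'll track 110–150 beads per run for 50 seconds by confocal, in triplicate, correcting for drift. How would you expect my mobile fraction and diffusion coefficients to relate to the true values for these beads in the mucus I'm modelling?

Let's sketch what a bead meets: a mucin network containing DNA and debris, with fluid-filled spaces between. Its motion depends on the size of those spaces and on how strongly it sticks. Bile salts coat the latex and reduce adhesion, as they would in the intestine, and we are measuring at body temperature.

Our first question is whether scraped pig mucus presents a different network from human mucus. Both are built mainly on MUC2 at broadly similar hydration, and pigs of 7–10 months have mature intestines. Scraping can add cells and DNA, which would slow beads, but gentle collection within 20 minutes limits both contamination and decay, and native mucus contains shed cells anyway. To spoil an approximate model, we would need a severalfold systematic shift. A smaller difference, within the wide variation between patches of mucus, is more likely.

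Next we consider preparation. Ice could enlarge pores, while the lectin could cross-link mucins. A single snap-freeze should largely preserve the network, though, and light staining occupies few of its abundant sugar sites, so neither is likely to cause a shift of that size.

Then we check whether the tracking window can separate slow beads from stuck ones. In water at 37 °C, these beads diffuse at about 1.3 µm²/s. Even if mucus slows them a hundredfold, they move about 1.6 µm in the image plane over 50 seconds, which is readily resolved after drift correction. Faster beads may leave focus, so we should keep their shorter tracks.

We should therefore expect both the mobile fraction and the diffusion coefficients to approximate those in adult human small intestinal mucus under comparable bile conditions, with coefficients agreeing within a factor of about two as a rough estimate. We can use them without a species correction, entering an immobile fraction and a distribution of mobile diffusion coefficients into the model.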